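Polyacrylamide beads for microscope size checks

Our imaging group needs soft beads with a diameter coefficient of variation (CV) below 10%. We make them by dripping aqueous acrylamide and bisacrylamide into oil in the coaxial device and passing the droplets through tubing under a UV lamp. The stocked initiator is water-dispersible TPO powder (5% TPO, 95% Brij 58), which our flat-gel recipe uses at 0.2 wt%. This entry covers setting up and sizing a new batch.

Do not carry the flat-gel loading into droplets. The powder is mostly surfactant, and even 0.1 wt% can lower interfacial tension enough to turn regular dripping into jetting. A flat gel gives no warning of this.

1. Keep total monomer near 25 wt% if the required softness allows. Concentrated monomer gels quickly, so it needs less help from the initiator.

2. Run photorheology on tenfold dilutions of the powder and take the lowest loading that gels reliably. This choice matters most, because each dilution removes nine tenths of the accompanying surfactant. Without a rheometer, begin at 0.001 wt% of whole powder. Disperse 10 mg in 10 g of water, then use 10 mg of that stock per gram of aqueous phase.

3. Illuminate the droplets for at least ten times the film gel time, starting near 20 minutes, so that the small dose can finish the cure. Residence time is illuminated volume divided by total flow. At 3.6 mL/h, fit 1.2 mL of UV-transparent FEP tubing.

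4. Begin near 60 µL/h aqueous phase and 2400–3600 µL/h oil, and adjust until dripping is steady. Excessive flow broadens sizes even with little powder.

5. Measure about 100 beads in oil and divide the standard deviation by the mean to obtain the CV. Check conversion by FTIR, since uniform beads can still be undercured.

6. Match the correction to the fault. Small, variable beads suggest jetting, so cut powder or flow. Debris or turbidity suggests undercuring, so extend exposure before adding powder. Fused beads suggest that droplets met before gelling.

These starting values come from N-acryloyl glycine without crosslinker in one device, and the surfactant's role is inferred, so confirm both size and cure for acrylamide. A weak lamp, dilute monomer, unavoidably short exposure or heavy oxygen ingress may require more initiator.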